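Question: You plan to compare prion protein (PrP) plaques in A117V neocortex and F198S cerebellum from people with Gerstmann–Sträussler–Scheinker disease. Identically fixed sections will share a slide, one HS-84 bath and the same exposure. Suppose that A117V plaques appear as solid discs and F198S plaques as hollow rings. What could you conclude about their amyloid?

Model answer: A failed staining run would not explain the hollows, because the discs received the same bath.

However, the comparison assumes that one detector responds equally to two variants. A variant without the recognised feature gives a negative even when present. In Listeria tracing, for instance, a true member of a bacterial clone can fail the identifying PCR because it lacks that one marker gene.

HS-84 binding is our marker, and the F198S core may be the member without it. Taking the rings literally would wrongly make these plaques amyloid shells around nonamyloid centres.

In fact, HS-84 and pFTAA can both miss F198S cerebellar cores that thioflavin S stains, despite labelling A117V plaques. The rings are probably amyloid-β (Aβ). I would therefore conclude only that the dye labels the two differently. I would stain consecutive sections with thioflavin S and a mid-region PrP antibody, and test the rings by Aβ double labelling. I would then measure F198S amyloid from the thioflavin-positive, PrP-positive cores, leaving out Aβ rims.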